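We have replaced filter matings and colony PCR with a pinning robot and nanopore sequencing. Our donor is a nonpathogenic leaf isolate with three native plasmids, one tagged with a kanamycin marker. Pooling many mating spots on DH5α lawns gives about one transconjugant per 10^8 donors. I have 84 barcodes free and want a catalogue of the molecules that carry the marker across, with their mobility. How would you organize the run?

Long reads resolve only what your recipient recovered. At this frequency, that may be a strain-specific selection of rearrangements, even in recA⁻ E. coli. Pin the same donor cultures onto counterselectable DH5α, HB101 and non-K-12 lawns, and assign 28 barcodes to colonies from each. Support for this effect varies among labs, so test it by comparing assemblies across lawns.

Transform each distinct molecule into one plasmid-free host, then pin onto a shared recipient and its original recipient. Far higher transfer suggests that the molecule arises rarely but conjugates efficiently.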